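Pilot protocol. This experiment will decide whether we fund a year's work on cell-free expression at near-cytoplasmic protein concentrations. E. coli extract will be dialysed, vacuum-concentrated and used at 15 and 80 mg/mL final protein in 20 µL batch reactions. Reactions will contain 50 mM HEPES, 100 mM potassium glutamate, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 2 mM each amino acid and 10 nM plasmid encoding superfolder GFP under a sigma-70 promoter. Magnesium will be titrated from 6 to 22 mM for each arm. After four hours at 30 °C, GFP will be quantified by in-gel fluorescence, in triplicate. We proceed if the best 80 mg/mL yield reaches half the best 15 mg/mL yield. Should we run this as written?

Magnesium demand will shift with extract concentration, but each arm has its own broad titration. Dialysis limits the salt carried through concentration, and in-gel fluorescence avoids most optical interference from dense extract. Oxygen could limit GFP maturation, although superfolder GFP can finish maturing once samples are diluted in air. None of these is a strong reason to redesign the pilot.

The more serious question is what a clean, reproducible failure would mean. The decision rule assumes that four-hour yield reflects how well the machinery works at each concentration. Yet the dense arm has 5.3 times as much extract drawing on the same 80 mM creatine phosphate. Crude extract consumes nucleotide triphosphates whether or not it is making protein, and dialysis does not remove the enzymes responsible. If that drain scales with protein, fuel lasting an illustrative two hours at 15 mg/mL would last about 23 minutes at 80 mg/mL. Creatine kinase is also fixed, so regeneration could fall behind even before the fuel is gone.

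The dense extract could therefore start well, stop early and miss the threshold because of a remediable supply problem. Triplicates and magnesium titration would not distinguish that from inhibition by crowding. Simply adding more creatine phosphate is an ambiguous test, because it raises ionic strength and releases more phosphate, which sequesters magnesium. Continuous exchange supplies substrates and removes waste while retaining the protein concentration under study.

The pilot should not decide funding as written. Early exhaustion is an inferred risk, but confidence is high that this endpoint cannot exclude it. Run both concentrations also in microdialysis against a large excess of feeding solution, across the magnesium range, and apply the one-half criterion to those fed yields. Measure the recovered volumes, since osmotic water uptake could dilute the dense arm and produce a false pass.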